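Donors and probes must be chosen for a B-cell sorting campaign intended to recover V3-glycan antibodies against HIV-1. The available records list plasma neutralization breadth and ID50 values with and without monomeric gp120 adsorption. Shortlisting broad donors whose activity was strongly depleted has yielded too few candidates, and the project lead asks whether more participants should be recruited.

**Likely cause:** The shortlist may omit about half of suitable donors, because N332-dependent plasma can deplete weakly.

**Fix:** Before recruiting, screen all broad donors against parental pseudoviruses and single and double N332-supersite glycan knockouts. Double knockouts expose reliance on alternative glycans nearby. Select donors whose titers drop consistently in more than three backgrounds, however they adsorbed. Consider trimer probes for poorly depleted donors, whose cells monomers might miss.

**Check:** Published findings conflict, so your gain could be small. Cross-tabulate both assays by donor before revising recruitment.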